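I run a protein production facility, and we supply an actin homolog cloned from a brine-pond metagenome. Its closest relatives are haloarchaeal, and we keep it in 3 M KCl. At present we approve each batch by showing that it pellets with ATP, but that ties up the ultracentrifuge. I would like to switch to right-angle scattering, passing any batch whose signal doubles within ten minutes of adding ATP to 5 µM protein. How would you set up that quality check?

That rule could reject every good batch. Actins from such organisms may form pelletable polymer in molar salt without any measurable gain in scattering, and waiting longer may not help unless you also add a crowder.

Develop the test on a batch that has already passed. Split it between plain assay buffer and buffer with 17.6% PEG 8000, keeping the final KCl equal. Give each condition either 3 mM MgATP or ADP, and prepare blanks lacking protein. After three hours at 37 °C, read at 90° and 315 nm. Inspect the tubes, since PEG can precipitate KCl and crystals could earn a false pass.

If plain buffer separates ATP from ADP clearly, use it. Otherwise, adopt a PEG level that does. The suggested amount and timing derive from one protein, so yours may differ.

For a numerical specification, run a dilution series and fit the blank-corrected plateau readings to I = b + m·max(0, C − Cc), with C as total protein. Track the apparent critical concentration, Cc, between batches. Before retiring the spin, confirm that Cc lies near the x-intercept of a pellet-versus-total plot obtained without PEG.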